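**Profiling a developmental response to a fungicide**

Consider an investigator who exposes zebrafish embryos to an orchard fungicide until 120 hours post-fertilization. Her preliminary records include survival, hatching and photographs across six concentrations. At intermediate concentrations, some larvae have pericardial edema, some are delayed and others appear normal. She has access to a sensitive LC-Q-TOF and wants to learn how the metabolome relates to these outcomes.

One larva of 96–120 hours can supply as many quality-filtered features as ten on a sensitive instrument. Saturation and ion suppression may offset the extra tissue, although that explanation is untested. The customary pool can therefore add nothing to coverage while averaging edematous animals with siblings that resemble controls. Make the individually scored larva the replicate.

1. **Verify coverage.** Laboratories report mixed results, so compare filtered counts from one, two and ten larvae. Equal counts do not guarantee equal metabolites or precision. Pool only for a clear loss, which is likelier with younger embryos, weaker instruments or scarce targets.
2. **Set exposures.** Select about three concentrations giving 1–20% lethality, also weighing severe effects such as failed hatching.
3. **Track individuals.** Expose about 16 embryos per concentration in separate wells, with same-clutch vehicle controls. Score and freeze survivors singly. Analyze 8–12 per condition, spanning normal and abnormal forms.
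4. **Extract.** Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge. Begin with injections of 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
5. **Prepare quality controls.** Pool spare controls and dilute to one larva equivalent. Each batch needs about five aliquots of this reference, blanks and a 50–200% dilution series.
6. **Filter.** Require a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. Fewer than a tenth of raw features may remain.
7. **Normalize.** Divide intensities by the batch reference median, then by the same-clutch control median.

Finally, label a principal component plot by phenotype. Severe defects may dominate early components, so examine later ones for treatment effects. If increased features become fewer with dose while decreased features multiply alongside severe delay, suspect general toxicity and interpret a lower concentration. These associations cannot distinguish cause from consequence.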